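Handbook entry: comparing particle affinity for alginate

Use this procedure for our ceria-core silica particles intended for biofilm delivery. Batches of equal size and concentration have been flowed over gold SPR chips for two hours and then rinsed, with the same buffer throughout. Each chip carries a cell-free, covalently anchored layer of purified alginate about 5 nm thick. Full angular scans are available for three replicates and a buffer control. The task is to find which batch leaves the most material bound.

Rank these batches by the usual resonance angle shift.

1. Check what covers the gold. In a living biofilm micrometres thick, loosening can lower the angle for about eight hours whether or not particles enter. Minimum reflectivity is then the better early indicator, and the faint waveguide feature may vanish. This anchored 5 nm coating has no biofilm base to loosen, so the angle follows binding.
2. Confirm a steady baseline, because drift would be counted as bound material.
3. Fit each dip locally for its angle θ, because fitting is less noisy than picking the lowest point.
4. Calculate Δθ = θ(t) − θ(injection) and subtract the control's change to remove shared drift.
5. Read Δθ at the same time after each rinse, so that suspended particles no longer contribute and dissociation times match.
6. Rank batches by mean Δθ. With size and composition matched, a larger shift means more retained material. Report differences within replicate variation as unresolved, since chips vary too.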